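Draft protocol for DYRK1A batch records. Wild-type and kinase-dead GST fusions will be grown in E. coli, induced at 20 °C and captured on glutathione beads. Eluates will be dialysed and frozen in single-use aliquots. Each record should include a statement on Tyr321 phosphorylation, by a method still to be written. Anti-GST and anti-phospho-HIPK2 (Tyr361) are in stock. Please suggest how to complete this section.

The record promises something narrower than these samples can test. When the blank is missing an entire class of modifications, a difference from it shows only that some member of the class is present.

Here that class is autophosphorylated tyrosine, all of which the kinase-dead fusion lacks. A wild-type band could thus be entered as Tyr321 phosphorylation while partly reporting other sites, making the activation loop look more heavily modified than it is. With the stocked phospho-HIPK2 antibody this is a practical problem. It recognises bacterial DYRK1A even when Tyr321 is replaced by phenylalanine, probably by binding other phosphotyrosines, notwithstanding the related epitope and its history of use. I suggest this wording.

1. Express wild type, kinase-dead and Y321F under identical conditions, and run them together.
2. Probe with each candidate antibody, a general phosphotyrosine antibody and anti-GST.
3. Divide each phospho-signal by the GST signal of the fusion band, with kinase-dead as background. Omit ratios where GST is near background.
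4. Accept an antibody as site-specific only if Y321F loses its signal yet still autophosphorylates elsewhere.
5. If none passes and the residue must be certified, use tandem mass spectrometry.
6. Otherwise record "tyrosine autophosphorylation detected, residue not identified", with the antibody's name.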